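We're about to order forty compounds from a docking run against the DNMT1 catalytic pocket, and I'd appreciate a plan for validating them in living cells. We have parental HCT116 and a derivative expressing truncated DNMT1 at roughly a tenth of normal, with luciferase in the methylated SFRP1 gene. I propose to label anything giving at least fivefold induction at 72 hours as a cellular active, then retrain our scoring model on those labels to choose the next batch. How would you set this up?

Base the training labels on promoter methylation. In your derivative, EZH2, EED and class I HDAC inhibitors activate the reporter by themselves without demethylating it. A docked compound with one of those activities could pass your cutoff and steer the model toward the wrong chemistry.

Raising the cutoff will not separate them cleanly. Those inhibitors can give about tenfold induction or more, while DNMT1 inhibitors span a fewfold at low doses to a few hundredfold at higher ones. These figures come from a clone picked for responding strongly to DNMT1 inhibitors, so get your own in the first step.

1. Treat the derivative and parental cells for 72 hours with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. Read the reporter, and measure SFRP1 RNA in both lines. If either histone-directed drug increases expression, expect some actives that leave methylation alone. If only decitabine does, they are less likely at SFRP1.

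2. Run the forty compounds over a dose range, using luminescence to nominate leads.

3. If you can obtain HCT116 cells with about 20% of normal UHRF1 and a UCHL1 reporter, test the compounds there in parallel. That assay looks more selectively for demethylating agents. Dose the compounds singly, since it does respond to histone-directed drugs combined with a DNMT1 or UHRF1 inhibitor.

4. For every lead, regardless of the earlier results, bisulfite-sequence the SFRP1 promoter in treated and vehicle cells. Include decitabine as the positive control. Protect the budget for this step above all others.

5. When expression rises but methylation stays put, examine the native gene by qPCR and its H3K27me3 and H3K27ac by ChIP. Keep those compounds out of the positive training set.

6. Label the compounds that lower methylation as demethylating in cells. Take them into a DNMT1 enzyme assay to test the docking prediction, and retrain with the confirmed inhibitors as your positives.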